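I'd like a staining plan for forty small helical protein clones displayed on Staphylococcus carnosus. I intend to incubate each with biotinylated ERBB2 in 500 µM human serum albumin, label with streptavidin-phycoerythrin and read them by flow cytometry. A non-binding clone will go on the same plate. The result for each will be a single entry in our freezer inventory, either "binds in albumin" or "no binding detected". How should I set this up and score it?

Score them against your non-binding clone in the ordinary way.

Albumin at this level can raise the signal of ERBB2 binders in this system. That matters when someone interprets the shape of an albumin titration, where the rise can resemble improved affinity or conceal partial competition. Such work needs an unrelated target binder that does not bind albumin at every concentration. Your inventory, however, records only yes or no. The rise does not make non-binders look positive, so a negative control is enough.

1. Grow all forty clones and the non-binder under the same conditions. Wash them and dispense similar numbers of cells into duplicate wells, with several extra wells for the non-binder.

2. Make one mixture of biotinylated ERBB2 in 500 µM albumin for the entire plate. Add the same volume to each well and incubate for your usual time.

3. Wash with cold buffer, label with streptavidin-phycoerythrin on ice in the dark, and wash again. Include cells given no ERBB2 if you have not already excluded binding to the detection reagent.

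4. Acquire every sample with the same settings and cell gate, and record median phycoerythrin fluorescence. If your construct has a display marker, check it so that failed expression is not mistaken for failed binding.

5. Confirm that the non-binder sits at its normal background. Set a cutoff clearly above the spread of its replicate wells before you look at the candidates.

6. Compare both wells of each clone with that cutoff, and repeat any clone whose duplicates disagree or lie close to the line.

You need no albumin series or reference curve for this job. Enter clones that are reproducibly above the cutoff as "binds in albumin", and enter those at background as "no binding detected".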